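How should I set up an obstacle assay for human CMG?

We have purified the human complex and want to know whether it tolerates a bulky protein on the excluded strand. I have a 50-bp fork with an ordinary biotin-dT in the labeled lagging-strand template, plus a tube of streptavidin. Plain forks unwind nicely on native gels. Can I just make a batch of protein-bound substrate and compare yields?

Most people would decorate the DNA first, but that confuses failure to load with failure to pass. On short forks it can remove about half the signal. Crowding during loading is the inferred explanation, and you should test whether the human enzyme shares this sensitivity.

Give CMG first access. As starting conditions, incubate 50 nM enzyme with 5 nM fork and 0.1 mM ATPγS for two hours at 37°C. Then add enough traptavidin to shift all the DNA, allowing roughly 5–10 minutes. Start with 2.5 mM ATP and excess biotin. After 10 minutes at 30°C, stop with 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor, and load the gel unheated.

Include one reaction with traptavidin added before CMG and another with none. A drop confined to the early addition implicates loading.

I suggest traptavidin because streptavidin can leave ordinary biotin-dT in double-stranded DNA by itself, mimicking eviction, even though it sticks well to single strands. Confirm that your annealed substrate stays shifted through a mock reaction containing biotin but no helicase.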